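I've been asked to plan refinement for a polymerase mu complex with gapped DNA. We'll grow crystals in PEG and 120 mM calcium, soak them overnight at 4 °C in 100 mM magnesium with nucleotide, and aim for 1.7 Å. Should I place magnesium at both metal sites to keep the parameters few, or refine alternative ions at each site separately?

The economical model treats two pockets as one compartment that changes over all at once. But separate pockets can surrender their contents at different rates, and a model with fixed identities hides the laggard.

The possible laggard here is catalytic site A. In the related polymerase lambda, it can hold 70-80% calcium after a day in magnesium, despite complete exchange at site B or plenty of product. Since that is unexplained, I can only suspect it in mu, where it would make me overstate magnesium binding.

I'll take the second route. Site A starts as 0.7 calcium and 0.3 magnesium, summing to at most one, with B-factors matched to its ligands. I'll vary the starting values and look for an anomalous peak. If calcium refines away, distances sit near 2.1 Å and no excess density remains, I'll build magnesium alone.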